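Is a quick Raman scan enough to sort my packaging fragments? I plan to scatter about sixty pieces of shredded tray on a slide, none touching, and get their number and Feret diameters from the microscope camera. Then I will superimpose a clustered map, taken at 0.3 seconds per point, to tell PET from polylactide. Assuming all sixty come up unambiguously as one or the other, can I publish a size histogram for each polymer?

Yes. The worry with quick scans arises when you count or measure the coloured patches, which for polylactide come out too few and too small overall. Some labs get better agreement than others, so look over your own superimposed images for pieces left without a label. On your assumption there are none. Your numbers and diameters come from the camera, and a patch that only partly fills a piece cannot alter them. Longer spectra would just repeat identifications you already have, so go ahead and plot the two histograms.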